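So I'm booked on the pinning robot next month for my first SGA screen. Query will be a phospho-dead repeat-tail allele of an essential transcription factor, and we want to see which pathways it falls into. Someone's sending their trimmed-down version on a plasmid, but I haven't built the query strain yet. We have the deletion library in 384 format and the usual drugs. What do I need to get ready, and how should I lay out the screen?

Start the query strain now, since building and checking it could take the whole month. First ask whether "trimmed-down" means fewer repeats. If so, order a native-length version with every repeat mutated as your query. Shortening is an extra mutation that can make genes in one pathway look synergistic, even when the short phosphorylatable control looks normal. Assuming budding yeast:

1. Sequence the plasmid across the repeats, which recombine easily.
2. Integrate each allele at the native locus with linked natMX in an SGA starter such as Y7092. If viability is uncertain, use a diploid and dissect.
3. Check repeat length, protein level and growth in two isolates each.
4. Stock canavanine, thialysine, G418 and clonNAT (50, 50, 200 and 100 µg/ml). Use monosodium glutamate in synthetic antibiotic plates, because ammonium sulfate impairs selection.
5. Screen the mutant and a phosphorylatable control of the same length together. Use four replicates, ideally at 1536 density, with a neutral border.
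6. Allow about three weeks for mating (one day), diploid selection (two), sporulation (five to seven, at 22°C), and successive haploid, G418 and double-drug selections (about two each). Check that your booking covers every pinning.
7. Score with SGAtools, exclude genes linked to the query or selection markers, and compare profiles with TheCellMap to assign pathways. Confirm key hits by tetrads.

Pilot one plate first to catch poor mating or sporulation. If the allele is lethal, mutate fewer repeats. If synthesis runs late, screen the short pair, adding full-length wild type if you can. Length may not matter for your protein, but retest key hits at native length before assigning pathways.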